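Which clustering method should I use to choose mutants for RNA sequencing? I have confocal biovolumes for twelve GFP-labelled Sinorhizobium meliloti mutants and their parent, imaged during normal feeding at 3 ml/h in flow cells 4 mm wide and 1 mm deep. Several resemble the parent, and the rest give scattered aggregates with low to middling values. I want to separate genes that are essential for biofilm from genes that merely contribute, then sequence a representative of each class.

Check those values before clustering them. At roughly 1 mPa of shear, loose cells can stay on the glass and enter your biovolumes. A mutant that cannot attach but settles readily could land in the "contributes" class, and you would sequence the wrong representative. No clustering algorithm can recognise that.

Regrow the panel with spare parent channels. Increase their flow stepwise to select a rate and duration that remove drifting cells and bring biomass to a plateau without ripping structures. Flush every strain identically with complete medium at growth temperature, and record ml/h and duration. Take matched GFP stacks before and after, calculating retention as after divided by before. Back at feeding flow, use SYTO 9 with propidium iodide to assess membrane damage, and note filaments. Verify that the parent stayed intact, the mutants grow planktonically, and complementation restores retained biofilm in your candidates.

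Then classify by retained, viable biomass. Evidence on the size of this bias is only qualitative, so see whether your ranking changes. Keep both measurements, since fragile biofilms also lose material.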